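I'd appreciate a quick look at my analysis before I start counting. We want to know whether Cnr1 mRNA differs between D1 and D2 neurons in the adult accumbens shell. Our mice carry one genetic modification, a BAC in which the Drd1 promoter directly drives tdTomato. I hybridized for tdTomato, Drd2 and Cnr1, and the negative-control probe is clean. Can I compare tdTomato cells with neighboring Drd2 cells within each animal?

Yes, use the paired comparison. Neighboring D2 cells become an unsafe reference when GENSAT Drd1-Cre is crossed to a floxed gene, because they can lose that transcript as well, perhaps from permanent recombination earlier in life. That design needs Cre-negative and null tissue. Your label comes straight from a promoter, with no recombinase and nothing deleted. Set thresholds using your negative-control probe, count Cnr1 dots per cell, and tally double-labeled cells separately. Then average each population within each mouse and test the differences with the mouse as your unit.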